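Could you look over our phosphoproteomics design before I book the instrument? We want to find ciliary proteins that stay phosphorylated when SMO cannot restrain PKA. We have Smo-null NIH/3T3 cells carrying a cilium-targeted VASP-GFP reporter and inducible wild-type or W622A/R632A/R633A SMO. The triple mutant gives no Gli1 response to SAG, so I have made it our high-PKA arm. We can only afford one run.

Your high-PKA arm was chosen on transcription alone. The triple mutant, WRR, can lower ciliary phospho-VASP even though it cannot induce Gli1, so you might spend your run comparing two lines with similar ciliary PKA activity. A635S is the better candidate. It puts a serine in the pseudosubstrate, which PKA is thought to phosphorylate and then release, and it weakens suppression.

The evidence comes from tagged, induced SMO in fibroblasts, and other labs' results are mixed, so qualify your own lines first.

1. Grow null, wild-type, WRR and A635S cells together, with sister wells for Gli1 mRNA. Confirm matching ciliary SMO among the expressing lines, because excess protein could conceal a partial defect.
2. Give 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Adjust forskolin until the response is intermediate, and verify that H89 blocks it.
3. Stain for phospho-VASP, segment cilia on GFP in sum projections, and dilate each mask by about ten pixels. Subtract the surrounding ring's mean from the ciliary mean in each channel. Divide corrected phospho-VASP by corrected GFP, and compare biological replicate means.
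4. If WRR still suppresses, test Gαi/o dependence with 100 ng/mL pertussis toxin for 16 hours. Show that this treatment blocks suppression by activated SSTR3. Expect WRR's suppression to survive.
5. Record both readouts when they disagree. A SAG titration might uncover a partial defect, although that is untested for WRR.

Book the run once a line shows reproducibly weaker suppression. Include null cells if you can, since A635S may fall short of their signal. If WRR stays in the design, describe it as transcriptionally inactive. Its low signal would not establish normal PKA binding or tell you about PKA outside cilia.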